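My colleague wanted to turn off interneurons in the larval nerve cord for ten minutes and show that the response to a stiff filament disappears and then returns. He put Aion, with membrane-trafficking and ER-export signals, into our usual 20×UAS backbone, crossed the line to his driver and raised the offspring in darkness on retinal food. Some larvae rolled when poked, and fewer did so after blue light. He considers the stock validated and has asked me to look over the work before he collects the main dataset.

Rolling scores like these arise from two influences: what the expressed protein does to the neurons in darkness, and what opening the channel adds. Comparing the same genotype before and after light reveals only the second. An already impaired line can pass that test, so his stock is not yet validated.

His construct gives reason for concern. Trafficking signals increase surface delivery and reduce the expression needed. With 20×UAS, this form of Aion can weaken nociception without activating light, whereas 5×UAS can be enough to silence. I recommend the following steps.

1. Score dark-reared, retinal-fed larvae alongside both parental controls and no-retinal siblings, before any blue light.

2. If the baseline is abnormal, exclude light leaks during rearing and handling, then lower expression. Remake the line in pUAST-attB, a 5×UAS vector, without Syn21. Use the same landing site as before so that the lines can be compared, and repeat the baseline test. Stronger expression is warranted only when the baseline is normal and silencing is inadequate.

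3. Activate with 460 nm light at 0.08 mW/cm² for 30 seconds. Dim light suffices because slowly closing channels accumulate in the open state.

4. Test duration in separate groups of larvae. The open fraction falls roughly as exp(−t/τ), with τ near 15 minutes, leaving about half open at ten minutes. He must confirm that behaviour is still suppressed then.

5. In other larvae, follow activation immediately with 595 nm light at 7 mW/cm² and check that rolling largely returns.

He should accept a line with a normal start, a clear reduction throughout the interval and recovery on reset. He should not expect rolling to vanish.

The defect is known from only one opsin in one circuit, and its cause is unsettled. His stock may prove sound, but the first step has to show that.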